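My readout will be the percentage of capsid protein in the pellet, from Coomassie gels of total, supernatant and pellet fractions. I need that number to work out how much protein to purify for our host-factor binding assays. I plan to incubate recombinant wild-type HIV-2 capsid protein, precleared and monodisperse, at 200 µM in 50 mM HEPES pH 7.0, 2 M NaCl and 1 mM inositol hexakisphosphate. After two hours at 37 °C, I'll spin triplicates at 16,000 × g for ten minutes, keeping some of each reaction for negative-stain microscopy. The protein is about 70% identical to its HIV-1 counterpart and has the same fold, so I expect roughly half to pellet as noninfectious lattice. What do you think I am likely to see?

The proposed readout is suitable for estimating yield. Preclearing removes existing aggregates, the three fractions provide a mass balance, and microscopy can distinguish lattice from precipitate. Long tubes and clustered particles should sediment in this spin, although small assemblies may not.

The prediction of 50% is less secure. Capsid assembly requires nucleation and proceeds only above a critical concentration, so pelleting half of a 200 µM reaction implies a threshold no higher than about 100 µM. Doubling that threshold would eliminate the pellet, yet corresponds to only about 0.4 kcal/mol per subunit. A shared fold cannot guarantee such close agreement when roughly 70 residues differ. Monodispersity establishes that the protein is well behaved, but says little about its readiness to assemble.

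Could combining two assembly promoters provide enough margin? Inositol hexakisphosphate acts by binding rings of positive residues in the capsomer pore, an electrostatic interaction that 2 M NaCl should greatly weaken. The reaction therefore probably depends mainly on salt driving HIV-2 assembly as it does HIV-1 assembly, which nothing stated establishes. Even if assembly is favourable, nucleation could take longer than two hours.

I would therefore expect most of the protein to remain in the supernatant, with a pellet well below half, possibly near background, and few ordered structures on the grids. Efficient assembly remains possible, but is too uncertain to budget around.

I recommend running the experiment at small scale with two additions. Include HIV-1 capsid in the same buffer to make a negative result interpretable, and an HIV-2 reaction with inositol hexakisphosphate at low salt, near pH 6, to give the cofactor a fair chance. Size the purification only from a measured pellet fraction that microscopy confirms as lattice.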